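A cell biologist who activates the growth factor GDF8 with acid naturally assumes that the resulting reporter signal is all GDF8. But in partly purified culture medium, acid can awaken other activity, possibly the producer cells' own TGFβ, and the reporter answers to both.

An immunologist may likewise read a transgene's qPCR signal as showing which thymus cells make its protein. Yet the assay can overstate that range, possibly because it also counts RNA from the noncoding strand. Both readouts accept more than their labels admit.

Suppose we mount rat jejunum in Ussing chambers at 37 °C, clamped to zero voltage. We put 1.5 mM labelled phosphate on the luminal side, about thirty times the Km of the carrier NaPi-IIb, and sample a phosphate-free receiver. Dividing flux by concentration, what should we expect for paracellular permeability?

We are naming a total after one contributor, which then gets credit for all the others. Our receiver is as undiscriminating as the reporter or the PCR: it collects phosphate carried through cells along with phosphate diffusing between them. So suspect an overestimate, although its size in rats needs measuring.

Saturation only caps a carrier's output, and diffusion may be smaller still. Even in mouse jejunum, where NaPi-IIb is scarce, flux favours absorption at 2 mM, though it is symmetric at 70 mM. Before calling our flux paracellular, reverse both gradient and tracer in matched tissue. If the absorptive flux is larger, estimate passive permeability from the reverse flux divided by 1.5 mM.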